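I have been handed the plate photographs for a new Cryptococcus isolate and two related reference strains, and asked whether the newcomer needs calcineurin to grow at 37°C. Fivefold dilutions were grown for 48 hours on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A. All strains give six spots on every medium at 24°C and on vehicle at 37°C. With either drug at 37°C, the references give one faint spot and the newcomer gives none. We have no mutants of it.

Can I answer from drugs alone? The case that would worry me is an isolate that keeps growing at doses that stop its relatives. The two compounds use different partners, FKBP12 and cyclophilin A, but both can inhibit incompletely in such a strain. I would then expect a deletion to be more damaging, and I would check any leftover mutant growth in liquid, where an advantage on agar can vanish.

Here, though, the newcomer gives no spots with either drug at 37°C. There is no weak response for incomplete inhibition to explain, so the ordinary reading applies.

I will score each drug against vehicle at the same temperature. Losing n spots corresponds to about a 5^n-fold reduction, so losing all six means roughly four orders of magnitude or more. Normal growth on the drugs at 24°C argues against general toxicity, and their agreement makes an effect peculiar to FK506 unlikely.

I will report that the inhibitor data support a strong calcineurin requirement at 37°C, as in the references. I do not need to build mutants for this question.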